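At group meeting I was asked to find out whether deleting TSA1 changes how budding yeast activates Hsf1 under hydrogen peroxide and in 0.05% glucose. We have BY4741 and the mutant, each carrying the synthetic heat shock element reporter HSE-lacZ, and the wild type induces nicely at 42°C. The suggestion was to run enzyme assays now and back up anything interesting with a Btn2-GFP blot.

That sequence could leave me empty-handed. However well both report heat, lacZ may barely notice low glucose, and Btn2 may fail to back up a real peroxide response. I will make Btn2-GFP and Hsp26-GFP strains now, then test all three reporters under both stresses in wild type, varying dose and duration. Whichever gives a repeatable treated-to-mock increase becomes my readout for that stress in the mutant, with no veto from the others. Published experience is sparse and mixed, so I need to see which pairings hold in BY4741.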